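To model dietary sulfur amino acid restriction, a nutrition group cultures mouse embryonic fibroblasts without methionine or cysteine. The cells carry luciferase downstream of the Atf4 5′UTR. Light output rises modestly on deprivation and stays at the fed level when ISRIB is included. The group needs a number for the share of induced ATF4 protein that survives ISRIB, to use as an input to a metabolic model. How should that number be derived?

Luminescence arises when ribosomes get past the upstream open reading frames and complete a luciferase molecule. An ATF4 band arises from a different transcript and a protein with a different lifetime. Near steady state, each protein's abundance equals its mRNA level times its translation rate, divided by its decay constant. The construct copies only the leader's control of translation, and scarce amino acids may restrict luciferase synthesis too.

Baseline light therefore need not mean baseline ATF4. Under this deprivation, ISRIB can remove all reporter induction but only part of the protein increase, even where both are blocked under ER stress. Which term explains this is unknown, and the evidence comes from one human line, so the fibroblasts need their own measurement.

Collect light and blots simultaneously from fed, deprived and tunicamycin-treated cultures, each with and without ISRIB. Tunicamycin provides the full-block reference. With fed signal U, deprived signal S and deprived-plus-drug signal I, inhibition is (S − I)/(S − U), leaving a surviving share of (I − U)/(S − U). Confirm that S − U clearly exceeds replicate noise, report both readouts, and give the model the blot's value.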